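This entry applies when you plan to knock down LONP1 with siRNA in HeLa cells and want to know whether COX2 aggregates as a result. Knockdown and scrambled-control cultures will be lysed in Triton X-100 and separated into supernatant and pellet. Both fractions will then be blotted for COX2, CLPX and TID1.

1. Extract both cultures for 15 minutes on ice in 0.5% Triton X-100, 300 mM NaCl and 50 mM Tris, pH 7.5. Reserve an unsonicated aliquot of each to show what sonication releases.
2. **Sonicate the remainder on ice with eight 5-second pulses.** This step matters most. After LONP1 depletion, COX2 pellets from gentle extracts, but sonication reduces that pellet, while CLPX and TID1 remain insoluble. Gentle lysis alone hides this difference.
3. Centrifuge everything at 14,000 rpm for 15 minutes at 4°C, saving the supernatants.
4. Wash pellets twice with PBS, then dissolve them for an hour in 8 M urea with 1% SDS. Use the original lysate volume so that fractions are comparable.
5. Blot equal volumes and calculate pellet/(pellet + supernatant). Record totals separately, since COX2 abundance also drops.
6. Confirm that CLPX still pellets after sonication. If it doesn't, try lower power first.
7. Score a protein as strongly insoluble only if its excess over the control pellet survives sonication. Released COX2 could come from incompletely extracted membrane or fragmented aggregates, so record it as detergent-insoluble but sonication-sensitive.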